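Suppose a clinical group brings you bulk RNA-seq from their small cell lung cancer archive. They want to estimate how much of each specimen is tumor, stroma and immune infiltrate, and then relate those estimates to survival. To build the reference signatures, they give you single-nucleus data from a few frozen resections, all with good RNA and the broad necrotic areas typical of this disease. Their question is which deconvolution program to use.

Before choosing software, ask which nuclei reach your reference. Dying tumor tissue can produce mitochondria-rich profiles, so a standard 5% mitochondrial filter may remove most malignant nuclei. Every downstream estimate inherits that distortion. Set the limit near 50% of total UMIs, cluster, and search the mitochondria-rich group for lineage markers and copy-number changes. Look for cleaved caspase-3 in adjacent tissue, where isolation cannot explain it. Retain supported populations and reject featureless, low-complexity clusters. Since evidence for that limit is slim, build references with and without those nuclei and see whether the survival association changes.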